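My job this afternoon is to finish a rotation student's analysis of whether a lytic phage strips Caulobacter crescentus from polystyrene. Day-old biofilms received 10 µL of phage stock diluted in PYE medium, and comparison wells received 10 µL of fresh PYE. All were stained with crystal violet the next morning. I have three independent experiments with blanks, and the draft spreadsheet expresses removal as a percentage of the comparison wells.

Could the denominator be inflated? That worry applies when reference wells get heat-inactivated stock, which can add biofilm, hiding stimulation and overstating removal. Labs differ on this, so anyone using heated stock should test it as its own treatment against medium. These comparison wells got only an equal volume of PYE, so the problem cannot arise and the spreadsheet is right. I will keep 100 × (PYE − phage) / PYE, using blank-corrected means within each experiment, and report the average and spread as removal by the phage preparation.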